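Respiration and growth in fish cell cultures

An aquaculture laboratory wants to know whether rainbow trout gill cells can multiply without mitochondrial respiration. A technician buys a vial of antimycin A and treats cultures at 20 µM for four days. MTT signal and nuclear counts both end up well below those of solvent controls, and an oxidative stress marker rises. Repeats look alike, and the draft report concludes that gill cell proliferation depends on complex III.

So far, the result describes one vial. Antimycin is a mixture purified from microbial cultures, and high concentrations may reveal activities that vary between production lots. In rat H9c2 cells, lots that give similar peroxiredoxin hyperoxidation can differ as widely as arrest and almost normal growth. Repeatability and an oxidative response therefore cannot identify the cause. That evidence is slim, and trout cells must be tested directly for both lot dependence and tolerance.

The decisive step is to compare about three lots from two or more suppliers. Each experiment should contain all of them at several concentrations, plus solvent, with the serum batch held fixed. Oxygen consumption establishes which doses suppress respiration for all four days. Growth is expressed as log2(final nuclei/initial nuclei) and compared with solvent lot by lot, while BrdU and Annexin V/7-AAD help separate arrest from death.

Agreement at inhibitory doses supports the draft, especially if myxothiazol behaves likewise. If even one lot leaves cells multiplying without respiration, blocking complex III cannot alone explain the deficit.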